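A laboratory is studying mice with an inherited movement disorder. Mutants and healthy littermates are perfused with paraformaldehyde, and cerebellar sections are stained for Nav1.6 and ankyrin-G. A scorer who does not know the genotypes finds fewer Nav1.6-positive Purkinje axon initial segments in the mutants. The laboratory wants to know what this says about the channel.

An initial segment can contain Nav1.6 yet stain negative, probably because paraformaldehyde masks the epitope or the antibody is weak.

**Can the laboratory at least report reduced levels?** No. Detection can fail unequally between genotypes, so the whole deficit may vanish on restaining.

**What should it do next?** It should stain glyoxal-fixed tissue with an antibody that labels nearly all control segments, then compare each animal's percentage of positive segments.

**How should it find the segments?** It should use the Kv1.2-positive pinceau surrounding each one, because ankyrin-G signal crowds the granule layer.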